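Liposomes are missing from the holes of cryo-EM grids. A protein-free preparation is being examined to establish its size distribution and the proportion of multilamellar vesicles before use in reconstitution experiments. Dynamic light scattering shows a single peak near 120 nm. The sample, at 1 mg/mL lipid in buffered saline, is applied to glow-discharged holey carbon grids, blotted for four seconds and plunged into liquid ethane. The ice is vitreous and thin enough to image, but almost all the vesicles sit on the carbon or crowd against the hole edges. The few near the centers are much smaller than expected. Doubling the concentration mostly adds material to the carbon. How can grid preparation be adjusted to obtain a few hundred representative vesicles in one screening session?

Your best bet is to give the vesicles a surface across the holes, using holey grids with a continuous 2 to 3 nm carbon film. Liposomes adsorb strongly to carbon, and blotting removes most of those left in suspension. The small central vesicles suggest a second problem: the ice is thinnest there and pushes larger ones outward.

I would freeze two grids of each of the following and screen them in this order:

1. Use the continuous film, glow-discharged gently for 10 to 15 seconds. Apply 3 µL at 0.5 to 1 mg/mL, wait 30 to 60 seconds at near 100% humidity, and blot for two to three seconds. Graphene oxide also works, with lower background but less predictable coverage.
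2. Apply sample repeatedly to your existing grids. Leave 3 µL for a minute, wick most away from the side without letting the grid dry, and reapply once or twice before the final blot. The first application occupies the carbon, leaving later vesicles free to enter the holes.
3. If material allows, combine repeated application with 5 to 10 mg/mL lipid. Doubling was probably too little to saturate the carbon. Prepare it concentrated, since pelleting can alter the distribution.

Choose holes of about 2 µm and image thicker ice than you would for proteins, roughly 150 to 200 nm. If larger vesicles appear in thicker areas of the same grid, ice thickness is sorting them, and you should shorten the blot further.

A pixel size of 3 to 5 Å and 3 to 5 µm underfocus will resolve separate bilayers. Select holes before inspecting their contents and count edges as well as centers. Around 300 vesicles gives the multilamellar fraction to within about six percentage points at worst.

Supports can flatten vesicles, so check a few tilted views or compare with unsupported ice. Expect a number-average diameter below 120 nm even on a good grid, because light scattering heavily weights larger vesicles.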